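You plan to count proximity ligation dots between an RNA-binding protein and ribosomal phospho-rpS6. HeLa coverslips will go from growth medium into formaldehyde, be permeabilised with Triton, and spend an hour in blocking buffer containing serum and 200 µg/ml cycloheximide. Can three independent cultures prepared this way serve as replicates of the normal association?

Model answer: A long exposure to an inhibitor before measurement raises the possibility that the preparation changes the subject. Such a response, however, requires living cells. In live HeLa cells, this dose and duration can remove much of the signal, probably by changing the state of translation, since the initiation-arrest marker phospho-eIF2α appears too. Here the cells meet the drug only after they are dead and their proteins crosslinked, so they cannot respond.

The three cultures are therefore valid replicates. Strong cycloheximide is a concern before fixation, and this plan needs no change. Stain them alike, subtract the usual knockdown background, and report mean dots per cell for each culture.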